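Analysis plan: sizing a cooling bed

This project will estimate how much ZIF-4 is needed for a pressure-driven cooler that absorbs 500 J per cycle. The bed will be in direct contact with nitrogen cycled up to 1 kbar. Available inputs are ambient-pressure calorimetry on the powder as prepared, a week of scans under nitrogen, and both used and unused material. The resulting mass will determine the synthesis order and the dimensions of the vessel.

Sizing will rest on exposed powder, treated as a separate material. Hours in pore-penetrating nitrogen can move the transition by tens of kelvin and leave much of the solid inactive, partly as a dense polymorph, well short of published collapse conditions. Fresh-powder values could undersize the bed roughly tenfold.

We will first locate the used powder's ambient transition with a wide scan. Diffraction on either side will give the active mass fraction, f = 1 − w(dense) − w(untransformed). Because prior evidence is limited, timed exposures of unused portions will establish where our batch plateaus.

The ideal minimum mass will be m = 500 J/[T × ΔS(total)], using the operating temperature and the exposed powder's entropy change under working conditions, checked against isothermal sweeps. The total-mass value applies because inactive powder also fills the vessel.

The operating temperature will come from pressurized points alone. We will use ΔS(active) = ΔS(total)/f to check their slope against Δv/ΔS(active), where Δv is the specific volume change.

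We will remeasure after storage and repeated cycling before ordering, and will assume no reactivation.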